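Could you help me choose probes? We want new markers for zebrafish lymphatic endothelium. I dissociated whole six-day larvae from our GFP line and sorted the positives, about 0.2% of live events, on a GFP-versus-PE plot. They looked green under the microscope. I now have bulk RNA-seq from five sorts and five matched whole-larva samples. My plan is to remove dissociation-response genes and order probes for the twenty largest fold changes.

Your libraries come from everything that passed the gate, and at six days that can include digestive cells that autofluoresce or weakly express GFP. Both kinds can look green, and both would recur in all five sorts.

For a gene exclusive to one cell type, fold change is roughly (s·x + b)/(r·x + b). Here s and r are that type's fractions of sorted and whole-larva RNA, x is expression within it, and b is background. Pancreatic enzyme transcripts are so plentiful that they approach s/r. If pancreas supplied 4% of your sorted RNA and 0.2% of the reference, they would near twentyfold, while modest lymphatic transcripts would be squeezed towards one. Your twenty probes might mostly stain pancreas. That is not inevitable, so proceed as follows.

1. Assign each leading gene a tissue of origin. Set aside any block from one foreign organ, and flag genes that covary with it across sorts.
2. Locate established, restricted markers such as lyve1b, and search at least down to them, even if that means hundreds of rows. This will change your order most. A gene such as prox1a, also expressed in liver and elsewhere, may barely be enriched despite being present.
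3. Choose probes throughout that range and hybridize them to intact larvae. Expect only a minority to be clearly specific, and examine stress-like candidates before deleting them. Running qPCR on the sorted RNA cannot establish which cells made a transcript.
4. Before another sort, run GFP-negative siblings through your gate. Divide their positive rate by the transgenic rate to estimate the autofluorescent fraction, and tighten the gate if it matters.
5. Image the viscera for faint GFP, and assay a pilot sort for trypsin, elastase and chymotrypsinogen by qPCR. If they are enriched, remove the viscera or require a second label.

The last two steps rest on reasoning rather than testing, so confirm that they lower the enzyme signal.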